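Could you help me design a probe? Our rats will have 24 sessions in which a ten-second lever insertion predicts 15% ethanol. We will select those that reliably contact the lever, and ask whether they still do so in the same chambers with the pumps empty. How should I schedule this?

An unrewarded cue test makes me ask whether the animal must acquire a new response on unfamiliar equipment, since early performance can then understate a cue's value. When rats earn an ethanol cue through new nose-poke apertures, preference can emerge late and only in lever-engaging rats, even after habituation. The cause is unsettled and laboratories differ, with food cues commonly working at once, so that assay needs its timing checked over about four daily tests.

Your rats, however, will make a practised response to a familiar lever. They have nothing new to explore or acquire. Run one probe the day after training, keep the usual trial timing, and compare each rat's contacts with its final training session.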